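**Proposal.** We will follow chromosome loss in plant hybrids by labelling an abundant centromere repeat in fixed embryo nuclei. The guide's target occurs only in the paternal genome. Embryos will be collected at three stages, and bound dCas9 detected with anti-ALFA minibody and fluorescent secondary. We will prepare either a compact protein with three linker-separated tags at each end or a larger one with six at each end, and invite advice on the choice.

**Review.** Confusion with maternal centromeres is the obvious objection, but the target's absence from that genome answers it.

My concern is that disappearance of a signal will be your evidence, while the strength of that signal rests on how many recognition sites the probe displays. Trimming such sites feels prudent, because additions can disable a probe. If the trimming goes further than the probe requires, though, it only makes real objects easier to miss.

The compact protein is such a case. It offers the antibodies six ALFA tags where dCas9 can usefully carry twelve. Any paternal centromere that fades into the background would be scored as eliminated, so loss could appear earlier and more extensive than it is. The linkers won't compensate. Although neighbouring antibodies may crowd one another, short spacers produce no measurable brightening.

Choose the larger protein. In this two-layer stain, signal follows tag number almost proportionally from three to twelve, and six at each end yields about twice as much as three at each end. Caution about size becomes justified at twelve per end, where labelling is weaker and background higher. Those figures rest on one plant repeat, so confirm performance on yours. Before using any embryos, stain paternal nuclei with the six-plus-six protein and Atto550-labelled tracrRNA, and check that green foci coincide with red ones and reach the expected number.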